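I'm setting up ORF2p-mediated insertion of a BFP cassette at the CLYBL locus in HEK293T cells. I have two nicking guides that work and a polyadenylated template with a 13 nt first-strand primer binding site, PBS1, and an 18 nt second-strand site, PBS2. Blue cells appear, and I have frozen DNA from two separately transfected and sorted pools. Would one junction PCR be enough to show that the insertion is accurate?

You need both junctions, and PBS1 deserves the closest look. At that length it may be only about 50% indel-free even if PBS2 tops 95%. The likely reason is that ORF2p seeks out the poly(A) tail and starts there despite primer mismatches, which still produces blue cells.

1. Order a template with both sites near 30 nt now. Roughly 80% clean PBS1 reads at comparable efficiency is a reasonable hope. Stretching to 50 nt risks fewer insertions.

2. Meanwhile, deep-sequence each junction from each frozen pool. Leave room in gel cuts and alignment windows for tens of added bases and 40–80 bp losses. Divide indel-free reads by that junction's quality-passing total.

3. Check frequent faulty alleles against your entire RNA, looking for the PBS1-to-tail segment, A/T runs or a repeated PBS1. Keep deletions in their own category, as they may call for new guides.

4. Repeat both assays with the new template, and add spanning long reads to catch payload loss beside PBS2.

The length effect has had little testing across loci, so compare accuracy and yield at CLYBL before committing.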